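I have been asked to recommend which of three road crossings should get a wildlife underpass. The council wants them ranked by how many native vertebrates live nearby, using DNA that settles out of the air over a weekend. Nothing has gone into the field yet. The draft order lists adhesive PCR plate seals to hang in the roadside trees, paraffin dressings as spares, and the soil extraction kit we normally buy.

Both collectors on that order are sticky, yet my ranking depends on DNA that amplifies cleanly. Seals tend to give multiple off-target bands, and I cannot expect different kits, primers or inhibitor removal to rescue them. I will order dry sterile cotton gauze and DNeasy Blood & Tissue, extracting each square whole without bead beating. That could roughly double the taxa paraffin would give me, though keeping our soil kit could forfeit the gain. Support for this pairing is still narrow, so I will pilot it at one crossing before ranking anything.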